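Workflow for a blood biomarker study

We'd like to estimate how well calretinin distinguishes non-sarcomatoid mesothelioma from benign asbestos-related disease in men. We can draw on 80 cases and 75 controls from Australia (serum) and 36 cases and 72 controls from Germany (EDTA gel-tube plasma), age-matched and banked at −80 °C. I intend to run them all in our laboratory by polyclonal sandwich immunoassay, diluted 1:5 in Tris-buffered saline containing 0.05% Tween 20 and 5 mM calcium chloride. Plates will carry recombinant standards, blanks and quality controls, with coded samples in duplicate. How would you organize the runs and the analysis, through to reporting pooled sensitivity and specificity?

Let's first ask whether the two collections can share a scale. Calretinin binds calcium, so EDTA could alter its recognition. After dilution, though, we have roughly 1 to 2 mM EDTA against 4 mM added calcium, which should leave the protein calcium-loaded in both matrices.

Other handling differences could shift one country's readings, and Australia supplies 69% of our cases but 51% of our controls. With that modest imbalance, an offset would have to be a substantial fraction of the disease difference to distort pooled performance much. That seems unlikely with this buffer and one laboratory, and having controls from both countries lets us see it directly.

So we can proceed with pooling. We distribute the 263 coded samples over about eight plates, balancing country and diagnosis on each, with one reagent lot and the same thaw history. We include serum and plasma quality controls, confirm dilution linearity in both, and set repeat rules beforehand, such as duplicate variation above 15 to 20%. We fit four-parameter curves, correct for dilution, and retain results below the quantification limit as low values.

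We then compare log concentrations between countries within each diagnosis and draw country-specific and pooled ROC curves. We prespecify the cutoff rule, for example 95% specificity, and report pooled sensitivity among 116 cases and specificity among 147 controls, with confidence intervals and the area under the curve. Bootstrapping within country and diagnosis, reselecting the cutoff each time, accounts for deriving it from these data. Alongside, we report each country's performance at that same cutoff, stating that the estimates apply to non-sarcomatoid disease in men.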